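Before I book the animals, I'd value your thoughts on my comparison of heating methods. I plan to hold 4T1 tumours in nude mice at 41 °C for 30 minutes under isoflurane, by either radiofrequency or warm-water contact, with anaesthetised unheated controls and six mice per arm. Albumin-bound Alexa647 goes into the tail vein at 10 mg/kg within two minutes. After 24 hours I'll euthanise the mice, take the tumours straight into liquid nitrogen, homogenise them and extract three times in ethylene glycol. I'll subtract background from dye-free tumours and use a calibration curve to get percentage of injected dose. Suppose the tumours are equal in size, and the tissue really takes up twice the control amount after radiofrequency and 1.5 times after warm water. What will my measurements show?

I'll follow the labelled albumin from the tail vein. It mixes through the blood within minutes and leaks into the tumour, faster where heating has raised flow and permeability. Over the next day, much of it leaves the circulation, while the tumour retains label in its poorly drained interstitium and in cells that ingest it. Freezing then stops further redistribution, and Alexa647 tolerates both the mild heating and the cold.

Since the mice aren't perfused, I wonder about dye still inside tumour vessels. As rough estimates, blood makes up 2–5% of the tumour and carries 3–10% of the dose per gram at 24 hours. That contributes about 0.1–0.5% of the dose per gram of tumour, against tissue uptake of perhaps 3–5%. If blood adds a tenth of the control tissue signal to every arm, 2 becomes 1.91 and 1.5 becomes 1.45. It would have to rival tissue uptake to flatten the comparison seriously. That could happen minutes after injection, but is unlikely a day later, when the acute vasodilation has also passed.

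Next the molecule meets the homogeniser and ethylene glycol, where some may stay with the pellet. That would lower the absolute percentage, but would change the ratios only if recovery differed between arms. With equal-sized tumours, three extractions and heating far too mild to coagulate tissue, I see little reason for that. Spiking a dye-free homogenate with the conjugate would let you estimate recovery.

I expect your measurements to show about twice the control percentage of injected dose after radiofrequency and about 1.5 times after warm water, perhaps very slightly compressed by residual blood. I would go ahead with the comparison as planned.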